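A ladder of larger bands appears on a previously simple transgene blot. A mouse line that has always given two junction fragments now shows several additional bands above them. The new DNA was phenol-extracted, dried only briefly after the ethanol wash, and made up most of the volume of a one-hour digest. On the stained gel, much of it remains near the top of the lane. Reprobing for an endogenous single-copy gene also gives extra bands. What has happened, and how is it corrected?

This is almost certainly partial digestion. Uncut sites leave a ladder above the expected fragments, and the extra bands with the endogenous probe show that the problem affects the whole DNA sample. Residual ethanol, possibly with phenol or salt, probably inhibited the enzyme because the DNA made up so much of the reaction.

Reprecipitate with 0.1 volume of 3 M sodium acetate and 2 to 2.5 volumes of ethanol, extracting with chloroform first if phenol carryover is possible. Wash twice with 70% ethanol, remove the last droplets, and air-dry until the pellet just turns translucent. Dissolve it fully in TE overnight, since clumps also resist cutting.

Digest 10 µg in 100 to 200 µl, keeping the DNA below a quarter of the volume and the enzyme below a tenth. Use 5 units per µg overnight, then add more for two hours, and precipitate for loading.

Before blotting, check an aliquot for an even smear, alongside an old DNA sample that worked. If both cut poorly, replace the enzyme and buffer. If only the new sample does, repeat the proteinase K treatment and extraction.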